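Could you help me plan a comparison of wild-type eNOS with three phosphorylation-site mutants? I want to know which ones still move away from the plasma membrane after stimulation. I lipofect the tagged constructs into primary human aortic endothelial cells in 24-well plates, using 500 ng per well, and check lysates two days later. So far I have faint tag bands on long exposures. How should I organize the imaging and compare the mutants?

Fix expression first, because faint constructs cannot support that comparison. Plasmid in the cytosol probably triggers cGAS–STING and TBK1/IKKε, whose interferon response suppresses the transgene. Blocking those kinases with MRT67307 should give roughly four to five times more protein.

1. Plate 40,000 cells per well a day ahead in complete medium.
2. Cut DNA to 100 ng, which is 2.5 µg per million cells. Mix it with 0.2 µL P3000 in 50 µL Opti-MEM, combine with 0.75 µL Lipofectamine 3000 in another 50 µL, and wait 10 minutes.
3. Add MRT67307 to 5 µM, then immediately add the complexes.
4. Rinse at 4 hours and **replenish the 5 µM inhibitor** in fresh medium.
5. Wash it out at 24 hours. Stimulate and fix at 48 hours.

Give every mutant and the empty vector identical DNA and drug exposure. Confirm the gain by blotting against a drug-free transfection, and count tag-positive cells. Recovery after washout has only been inferred, so establish that wild-type eNOS localizes and responds normally before scoring any mutant.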